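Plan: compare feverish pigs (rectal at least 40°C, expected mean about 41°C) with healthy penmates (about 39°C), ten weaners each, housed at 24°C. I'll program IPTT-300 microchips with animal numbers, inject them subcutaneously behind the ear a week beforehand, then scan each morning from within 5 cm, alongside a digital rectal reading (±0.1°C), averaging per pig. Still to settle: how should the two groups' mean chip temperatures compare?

Implantable transponders such as the IPTT-300 are mainly used in small laboratory animals, where a subcutaneous chip lies close to the body core. Using one as a fever indicator relies on the surrounding tissue following core temperature and on the reading falling within the sensor's range. Pig temperatures of 39–41°C are within that range, and a chip just under the skin can be read at the planned distance.

The less certain property is thermal coupling. A weaner is larger than a rodent and has little hair, so its subcutaneous tissue sits on a gradient between core and room. Behind the ear at 24°C, a deficit of roughly 0.5–1.5°C is plausible. A deficit shared by both groups cancels, but fever can constrict skin vessels and enlarge it. Erasing the contrast would require the feverish pigs' implant sites to lose an extra 2°C relative to core, consistently across mornings. That could happen in the ear flap, but is unlikely in tissue against the neck muscles in a mild room. Constriction is also strongest while fever is rising, so an average change of a few tenths of a degree is more plausible.

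Placement is the other concern, because depth differences give each pig a persistent offset that repeated scanning cannot remove. With a rough between-pig spread of 0.5°C, ten pigs per group give a standard error on the difference of about 0.2°C, far below the expected contrast. A week should also allow most injection inflammation to settle.

The feverish group should therefore have the clearly higher mean chip temperature, by roughly 1.5–2°C. Approximate means would be 40°C against 38°C, with both below their rectal counterparts. The comparison should work as planned, provided that averages for feverish pigs cover their febrile days. The rectal cutoff of 40°C should not be applied directly to uncorrected chip readings.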